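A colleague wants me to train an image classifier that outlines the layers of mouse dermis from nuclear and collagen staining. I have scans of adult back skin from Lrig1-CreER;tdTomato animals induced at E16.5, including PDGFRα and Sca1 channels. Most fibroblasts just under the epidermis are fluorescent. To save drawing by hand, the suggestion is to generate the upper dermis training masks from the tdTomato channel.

These masks would only work if red reliably meant upper dermis. With so many superficial cells lit, induction was efficient, and that assumption fails. I should anticipate heavy sheath labelling, red fibroblasts in reticular dermis and an occasional red Sca1+ cell between adipocytes. Automatic masks would teach the classifier that parts of the reticular layer are papillary. Weakly induced mice would not rescue the shortcut, since their label falls mostly in arrector pili and dermal papilla.

So I will hide tdTomato and draw the layers from anatomy and collagen texture, using Sca1 to support the lower dermal assignment. The sheath needs its own class. Then I will restore the channel and work out, mouse by mouse, what share of each region's PDGFRα+ cells is red. I have no dependable reticular figure to borrow, and this will show my colleague how far the proposed masks would stray.

I will also request uninduced skin to check for leakiness. Scans with deep red cells stay in the training set.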